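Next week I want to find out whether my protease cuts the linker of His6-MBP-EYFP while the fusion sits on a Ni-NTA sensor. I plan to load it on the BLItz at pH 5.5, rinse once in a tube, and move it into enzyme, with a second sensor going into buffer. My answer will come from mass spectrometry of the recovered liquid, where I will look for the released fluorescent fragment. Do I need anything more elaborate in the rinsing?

I would need more care if I were reading cleavage from the falling trace. Intact substrate leaving the sensor mimics cutting, and with these fusions the decline in a first tube wash overstates the drift after a further wash in a drop.

But I am identifying the product by mass. Any fusion that merely washes off remains full length, whatever makes it leave, and cannot pass for the shorter fragment. I will keep my single rinse and conclude that the linker was cut if the expected fragment appears only with enzyme.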